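Flow cytometrists ordinarily take dimmer staining to mean less protein. On dying T cells, however, one antibody almost loses sight of the protease ADAM10 while its activity rises, probably because the binding site is drawn against the membrane. Any binding assay reports only the accessible share of its target.

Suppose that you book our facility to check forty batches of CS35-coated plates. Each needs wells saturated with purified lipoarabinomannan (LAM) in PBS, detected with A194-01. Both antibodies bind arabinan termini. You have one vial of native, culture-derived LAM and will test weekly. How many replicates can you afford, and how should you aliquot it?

Your budget depends on accessible termini per nanogram. Succinate esters probably obstruct many of them, much as the membrane is thought to obstruct ADAM10. Planning around native material would make you ration replicates needlessly.

This obstruction can be removed chemically. After mild deacylation, the sandwich saturates with about an eighth to a tenth as much LAM. Anchor lipids are lost too, a drawback for coating bare plastic but no net handicap on your plates.

Before aliquoting, treat a trial portion with 0.25 N NaOH at 37 °C for 30, 60 and 120 minutes. Neutralise, desalt, measure carbohydrate and titrate against mock-treated LAM. Prepare your working stock using the shortest time giving the full shift, and calculate replicates from its saturating dose.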